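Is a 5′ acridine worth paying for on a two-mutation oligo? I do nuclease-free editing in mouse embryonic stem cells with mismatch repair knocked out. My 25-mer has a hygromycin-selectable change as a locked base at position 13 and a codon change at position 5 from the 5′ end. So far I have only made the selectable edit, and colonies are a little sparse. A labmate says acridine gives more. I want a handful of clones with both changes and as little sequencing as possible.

Acridine may give you more colonies, but it will barely change the proportion with both mutations, and that proportion sets your sequencing bill.

The codon change lies in a stretch that is usually lost after the oligo pairs with its target. The culprit appears to be an endonuclease, still unidentified, which can cut behind whatever you attach to the end. The central base gets in regardless, so the colony survives.

Spend the money on three phosphorothioate bonds joining bases 5 to 6, 6 to 7 and 7 to 8. Leave base 5 unlocked and the remaining backbone normal. This can turn double edits from a small minority into a large majority. Check the order form carefully, because the same bonds between 8 and 11 leave your mutation detachable and give only partial rescue. At the terminus they give none.

Seed plenty of cells, since the second mismatch costs colonies. Sequence about ten, with some from an unprotected control, because the support is limited to one reporter and one 5′ position. Don't assume this carries over to repair-proficient cells, where the extra mismatch usually gets both changes removed, or to donors for Cas9 breaks.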